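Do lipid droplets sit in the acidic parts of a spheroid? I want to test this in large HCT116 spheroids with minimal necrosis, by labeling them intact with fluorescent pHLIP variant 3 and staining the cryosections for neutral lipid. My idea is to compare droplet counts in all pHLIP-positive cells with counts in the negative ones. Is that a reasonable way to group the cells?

That grouping would put nonspecifically labeled rim cells in your acidic class and distort the comparison. The signal is moderate in the outer 50 µm, drops at 50-100 µm, and is much stronger in the core.

Start with 2 µM pHLIP for 24 hours, and treat separate spheroids identically with K-pHLIP. This non-inserting control labels the rim about equally but leaves the core dark. Image equatorial sections at fixed settings and plot both signals against depth. Then compare droplets in regions labeled only by pHLIP with those in pHLIP-negative regions.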